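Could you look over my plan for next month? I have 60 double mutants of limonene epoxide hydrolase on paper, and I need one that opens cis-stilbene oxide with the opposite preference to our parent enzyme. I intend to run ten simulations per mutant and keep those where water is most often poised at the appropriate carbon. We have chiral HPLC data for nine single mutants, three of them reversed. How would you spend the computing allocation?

Counting those poised frames, or near-attack conformations, is the standard screen, but for your enzyme and substrate it calls the direction wrongly about half the time. You would lose reversed mutants, and adding replicates or run time won't save them.

Spend the first hours on your nine characterized mutants. The protocol has to recognize both reversed and parent-like ones, and beat the six correct answers you'd get by calling everything parent-like.

Should it fall short, drop the filter and put as many double mutants as possible through HPLC. The remaining allocation could go to density functional theory cluster models of a few favorites. Optimize both ring-opening transition states and take the lower as the predicted route. This gives the right direction where counting misses, but the evidence is sparse and limited to strongly selective enzymes, so try your known mutants first.

Ignore how large the gap is, since errors run to about 5 kJ/mol and sometimes beyond. Near-racemic mutants may even get the wrong sign. Express those predicted to reverse, and keep whichever measures best.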